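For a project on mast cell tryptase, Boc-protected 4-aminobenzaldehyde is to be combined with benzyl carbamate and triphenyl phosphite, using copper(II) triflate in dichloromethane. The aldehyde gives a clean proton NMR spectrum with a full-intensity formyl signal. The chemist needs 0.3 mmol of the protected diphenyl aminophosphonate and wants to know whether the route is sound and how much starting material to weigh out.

Question 1: When does Boc protection spoil this condensation?

Answer: It fails with flexible lysine or ornithine precursors, whose nitrogen can cyclise onto the aldehyde. Even two Boc groups do not rescue them, so lysine analogues are made through the azide.

Question 2: Can that happen here?

Answer: It cannot, because the rigid benzene ring holds the para nitrogen away from the formyl group.

Question 3: How should the chemist proceed?

Answer: Keep Boc and condense as planned. Allow for roughly 30–50%, start with 0.3/0.30 = 1 mmol, and confirm that estimate by weighing the product.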